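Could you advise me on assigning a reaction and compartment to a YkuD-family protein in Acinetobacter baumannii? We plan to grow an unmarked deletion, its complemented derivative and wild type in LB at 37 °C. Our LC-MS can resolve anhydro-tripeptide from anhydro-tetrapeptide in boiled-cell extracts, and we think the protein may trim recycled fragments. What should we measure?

Start from the fact that those fragments are made out of something else that your protein might alter. Breakdown products carry the composition of their source, so changing the source can look just like changing their later processing.

Here the source is the wall, where a periplasmic L,D-transpeptidase generates tripeptide stems. Losing that enzyme shifts the soluble fragments toward tetrapeptide, as does losing the cytoplasmic L,D-carboxypeptidase. You could easily credit a wall enzyme with trimming, and complementation would rescue either defect.

Make three comparisons with wild type. Measure UDP-MurNAc-tetrapeptide, which becomes abundant without the carboxypeptidase but stays undetectable without the transpeptidase. Profile muramidase-digested sacculi, where loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates the transpeptidase. Then delete the importer gene ampG in both backgrounds, and analyze cells and supernatant. A cytoplasmic enzyme should no longer affect anhydro-tetrapeptide, whereas a persisting difference suggests action before import. Confirm the assignment with purified protein and an intact, functional fluorescent fusion.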